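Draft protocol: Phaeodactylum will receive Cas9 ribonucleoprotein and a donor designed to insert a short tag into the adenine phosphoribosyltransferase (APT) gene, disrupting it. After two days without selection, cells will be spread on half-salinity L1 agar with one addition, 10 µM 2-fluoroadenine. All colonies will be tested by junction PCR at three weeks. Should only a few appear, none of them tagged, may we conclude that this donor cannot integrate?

Comments: A negative conclusion here depends on rare cells surviving a medium whose adequacy is taken on theory. Theory can overlook things that affect the outgrowth of fresh mutants. When recovery is poor, the sample shrinks, and an uncommon event is easily mistaken for an impossible one.

Your agar omits adenine, presumably because cells lacking APT can't salvage it and wild-type cells suffer from it. Both are true, but adenine nonetheless substantially improves recovery of these knockouts, by an unknown route, without undermining selection. As drafted, you would screen fewer colonies than you could, and might abandon a working donor. That result would not support your conclusion. Please revise as follows.

1. Keep the two-day rest, which lets existing APT protein decline.
2. Pour the agar with both 10 µM 2-fluoroadenine (1.53 mg/L) and 5 mg/L adenine, as free base.
3. Plate the entire transformation at several densities. Plate a guide-free control too, which should produce nothing.
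4. After at least two weeks, restreak, genotype both alleles and test for the tag, because resistance shows only loss of function.
5. If no tag appears, report how many confirmed knockouts you screened, and use that number to put an upper limit on the insertion frequency.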